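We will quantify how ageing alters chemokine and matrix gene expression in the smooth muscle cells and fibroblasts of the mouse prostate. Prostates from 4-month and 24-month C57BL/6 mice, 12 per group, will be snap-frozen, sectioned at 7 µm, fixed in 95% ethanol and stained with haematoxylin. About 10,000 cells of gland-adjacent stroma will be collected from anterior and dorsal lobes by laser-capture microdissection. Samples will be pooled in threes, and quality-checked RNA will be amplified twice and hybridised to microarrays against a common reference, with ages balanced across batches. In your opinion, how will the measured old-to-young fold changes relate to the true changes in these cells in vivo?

The measured ratios will reflect smooth muscle cells and fibroblasts only if the captured material has a similar cellular composition at both ages. Laser capture selects a region, and the thin stroma around prostate glands also contains vessels and leukocytes. By 24 months, mouse prostate commonly accumulates macrophages and T and B cells. Obvious aggregates can be avoided, but scattered cells cannot be reliably excluded in haematoxylin-stained frozen sections.

A modest influx is enough to matter. As a rough example, if leukocytes expressing a chemokine at fifty times the resident level rise from 1% to 5% of the RNA, the measured signal increases about 2.3-fold with no change in resident cells. The same influx dilutes matrix transcripts by only about 4%, although a shift in the ratio of fibroblasts to smooth muscle could affect them more. Pooling, batch balancing and a common reference cannot remove a difference tied to age itself.

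Two rounds of amplification introduce transcript-specific bias, but this largely cancels between ages when RNA quality is comparable. Together with array background, it should mainly compress the ratios modestly.

The fold changes will therefore describe ageing periglandular stroma as a mixed tissue. Chemokine and other inflammatory increases are likely to overstate changes within smooth muscle cells and fibroblasts, and some will come entirely from infiltrating cells. Abundant matrix genes should be more faithful, at least in direction. Checking Ptprc, Cd3e, Cd68 and immunoglobulin transcripts will reveal the influx, while assigning key changes to resident cells requires in situ hybridisation with cell markers, or sorted CD45-negative stromal populations.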